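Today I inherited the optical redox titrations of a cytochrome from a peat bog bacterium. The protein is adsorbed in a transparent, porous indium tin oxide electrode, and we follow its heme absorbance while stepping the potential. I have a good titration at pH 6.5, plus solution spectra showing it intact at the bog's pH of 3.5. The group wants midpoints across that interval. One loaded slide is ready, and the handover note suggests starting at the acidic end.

My signal comes from protein on a surface, where acid can permanently stop it responding even though dissolved protein survives. Colour alone won't reassure me, since altered protein might stay attached. I can't predict whether this oxide does that, so I'll finish the pH 6.5 work first. Then I'll edge downward, loading a new slide for each pH and returning it to 6.5. I'll divide its final potential-driven absorbance change by its initial one, and compare with a slide rinsed identically at 6.5. Where recovery drops below that control, I'll stop reporting midpoints and retire the slide.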